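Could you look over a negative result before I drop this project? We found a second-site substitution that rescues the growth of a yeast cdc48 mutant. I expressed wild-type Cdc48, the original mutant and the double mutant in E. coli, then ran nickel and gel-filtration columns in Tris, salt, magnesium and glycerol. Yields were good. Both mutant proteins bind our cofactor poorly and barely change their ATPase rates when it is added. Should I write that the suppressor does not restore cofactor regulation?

Please repurify first. Your buffers lacked nucleotide, which can affect AAA-ATPase variants unequally and conceal a suppressor's effect. Good yields don't exclude this, and you can't count on a brief ATP incubation to reverse it. The rescued growth is a reason to look again.

1. Divide each of the three cell pellets before lysis. Keep 1 mM ADP in every buffer for one half, including gel filtration, and omit it for the other. Match everything else.
2. Determine yields by Bradford, since ADP distorts ultraviolet readings.
3. Divide buffer ADP by the dilution factor to find carryover, then bring all assays to the same level.
4. Report rates without cofactor and with saturating cofactor, plus their ratio. Measure association and dissociation with equal ATP in sample and running buffer.
5. Judge both mutants against wild type from the matching condition, and repeat with fresh preparations.

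If rescue appears in only one condition, report both outcomes. Neither is known to be more physiological. This effect rests on evidence from a single enzyme, and Cdc48 may already copurify with ADP, so start with a small pilot.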